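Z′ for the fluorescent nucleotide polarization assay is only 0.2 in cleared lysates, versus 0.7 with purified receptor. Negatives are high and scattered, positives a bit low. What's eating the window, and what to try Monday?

My best bet is that other lysate proteins are binding your tracer, which raises the negatives by an amount that varies with growth and lysis. Diluting the lysate is the first thing I'd try. The causes to consider, likeliest first, are these:

- Host proteins bind the nucleotide or the dye. Use less lysate, 150 mM salt and 0.01% Tween-20, and try 100 µM ATP or GTP to occupy host nucleotide sites if your receptor ignores them.
- Scatter and autofluorescence add polarized background. Spin harder, treat with Benzonase if the lysate is viscous, and subtract matched no-tracer blanks from each channel before calculating mP.
- Endogenous nucleotides compete for the receptor, lowering the positives. Desalting removes them.
- Lysate enzymes degrade the tracer, so the positives fall with time. Read sooner, and add EDTA in excess over magnesium if binding tolerates it.

On Monday, run one plate with twofold dilutions of empty-vector lysate, from your current strength down to 1:64, plus buffer alone. At each dilution, set up triplicates with no tracer, tracer alone, tracer plus a fixed amount of purified receptor, and tracer plus 100 µM unlabeled ligand. Dilute your positive lysate alongside, read at 5, 20 and 60 minutes, and keep the raw intensities.

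Blanks above roughly 10% of the tracer intensity point to optical background. High negatives that drop with unlabeled ligand mean nucleotide binding by host proteins, while those that survive both competition and blank subtraction suggest dye sticking or viscosity. If the spiked receptor reads low immediately, suspect competition, and if it fades, suspect degradation. If it reads normally, your positive lysate probably just contains too little active receptor.

Whether ATP or GTP helps depends on your tracer, so check that it lowers the negatives and spares the positives. If it does and you're screening for new binders, run the whole library with and without it. Selective binders may only clear the cutoff with competitor, while those that bind both nucleotides may only show without it.

Choose the most dilute condition that keeps the positives near their plateau, then recheck Z′ with at least 16 independently grown wells of each control. If you can't reach about 0.5, switch to a red tracer for optical problems, or add a quick 96-well affinity purification if the receptor is tagged.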